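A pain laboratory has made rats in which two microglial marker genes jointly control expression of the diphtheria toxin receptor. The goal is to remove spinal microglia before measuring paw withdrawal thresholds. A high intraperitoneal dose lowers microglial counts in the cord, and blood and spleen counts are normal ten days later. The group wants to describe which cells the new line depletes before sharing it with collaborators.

Which organs should be examined? Screen both drivers across the body and collect wherever they are active together. Blood and spleen can miss resident populations, such as the mouse lung interstitial macrophages that express Tmem119 and Cx3cr1.

Which doses and times are needed? Include vehicle, receptor-negative controls and doses extending at least tenfold lower. Count each population on days 1, 3 and 7, because peripheral cells can disappear before microglia respond and recover before day 10.

Do mouse thresholds transfer? That is unestablished, so titrate cord and candidate organs together in these rats.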